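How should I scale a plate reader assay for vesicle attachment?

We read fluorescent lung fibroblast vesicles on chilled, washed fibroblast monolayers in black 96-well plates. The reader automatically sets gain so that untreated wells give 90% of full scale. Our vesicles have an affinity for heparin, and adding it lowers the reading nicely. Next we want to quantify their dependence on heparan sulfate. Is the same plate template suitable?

Your template leaves too little room above control. Heparan sulfate can shield against attachment even when heparin captures and blocks the vesicles. Taking it off fibroblasts or their vesicles may multiply your signal by about 2 to 2.5.

Fix the gain using heparinase-digested pilot wells, and confirm with vesicle dilutions that readings stay proportional from 0.1 to 5 times control. Then digest each surface separately, verify the loss, and divide blank-corrected readings by matched mocks. Ratios above one support shielding. Experience elsewhere is mixed, so let your own plates establish the direction.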